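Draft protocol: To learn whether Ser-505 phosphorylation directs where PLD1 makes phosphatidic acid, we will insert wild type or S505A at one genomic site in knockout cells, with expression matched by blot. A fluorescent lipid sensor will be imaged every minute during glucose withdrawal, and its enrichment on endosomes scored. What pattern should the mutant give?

Comments: Unequal expression would be most readers' objection, but you are matching it.

More troubling is that the readout needs a function the mutation is merely assumed to spare. Edits often reach beyond their target, which then gets undeserved credit. Removing the aromatic residues from TDP43's disordered segments, for example, makes its droplets seem essential for splicing, because two of those residues aid splicing separately.

Your sensor needs catalysis, and S505A reportedly lacks it even at rest, for unknown reasons. Expect images resembling the knockout, which you could mistake for failed targeting. Glutamine, on limited evidence, removes the site while sparing basal activity.

1. Replace S505A with S505Q.
2. Assay resting lipase activity in mutant, wild-type and empty-vector lines.
3. Begin imaging only if the mutant matches wild type after background subtraction.
4. At any untested serine, construct alanine and glutamine versions, and select on resting activity first.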